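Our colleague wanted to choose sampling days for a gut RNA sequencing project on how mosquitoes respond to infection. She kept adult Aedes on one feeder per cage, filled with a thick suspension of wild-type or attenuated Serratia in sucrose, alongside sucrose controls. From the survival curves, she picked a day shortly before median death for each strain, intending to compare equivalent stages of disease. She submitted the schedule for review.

These dates may not mark equivalent disease. With only bacterial sugar to drink, mosquitoes die partly from lacking clean water, which sucrose controls cannot reveal. Providing water may delay median death by days with the wild type but nearly two weeks with an attenuated strain, so shifting both dates equally will not help. Evidence on the size is limited, so she should measure it. Rerun every treatment with and without a separate, continuously available sterile water feeder. Choose dates from the watered curves, and house the sequencing animals the same way.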